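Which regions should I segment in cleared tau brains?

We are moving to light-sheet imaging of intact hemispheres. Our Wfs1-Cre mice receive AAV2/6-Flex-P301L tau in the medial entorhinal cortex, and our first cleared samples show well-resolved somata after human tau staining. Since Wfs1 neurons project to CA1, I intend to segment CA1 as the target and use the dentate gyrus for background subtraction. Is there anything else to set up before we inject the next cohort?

Best answer: Measure the dentate as a possible destination, or you may subtract real spread. This driver largely spares it only after dorsal injections, whichever microscope you use.

Start with your surgical depth. At AP −4.85 and ML +3.45 mm from bregma, DV −3.3 mm sends tau to CA1 and the subiculum, with little in the dentate. Lowering the needle to DV −3.7 mm gives dentate tau and weaker CA1 labeling, without implying faulty Cre specificity. Those expectations assume 700 nl at about 3 × 10^11 genome copies per ml and a four-week wait.

The evidence is too thin to fix a ratio or an exact border, so try both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether axons terminate in CA1 stratum lacunosum or the dentate molecular layer. Repeat this if you change age, volume or serotype.

For the tau cohort, include the entorhinal cortex in every scan. Give a colleague volumes with the hippocampus masked, and have them classify each injection from its center and ventral extent. Keep dorsal and ventral brains in separate groups.

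Next, reslice into serial sagittal planes covering about 0.9 to 3.2 mm lateral, allowing for size changes during clearing. In both subfields, count somata at least twice as bright for human tau as negative neurons in the same image. Divide by subfield area, then subtract dentate density from CA1 density for each mouse. Expect a positive value for dorsal placements and, less confidently, a negative one for ventral placements.

Finally, reserve some brains to verify transfer. At one week, tau should still be mostly entorhinal. Run in situ hybridization for transgene RNA on conventional sections, since CA1 expresses Wfs1 and can activate stray vector. The dentate lacks Wfs1, so tau in its somata supports transfer.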